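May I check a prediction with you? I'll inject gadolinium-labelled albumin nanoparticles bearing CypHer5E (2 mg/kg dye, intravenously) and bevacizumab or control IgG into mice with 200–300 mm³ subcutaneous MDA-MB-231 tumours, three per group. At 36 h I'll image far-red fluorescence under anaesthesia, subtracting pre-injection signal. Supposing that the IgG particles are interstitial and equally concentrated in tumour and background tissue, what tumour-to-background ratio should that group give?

Equal concentrations give equal signals only if the dye is equally bright in both places, so it helps to follow a CypHer5E molecule through the animal. This dye is a pH indicator, fluorescent under red excitation when protonated, with a pKa near 7.3. In blood and normal interstitial fluid, at about pH 7.4, it spends roughly 44% of its time in the bright form. On entering a glycolytic tumour of this size, it meets interstitial fluid at roughly pH 6.7 to 7.0, where that fraction rises to about 67 to 80%. Protonation is effectively instantaneous, so the dye reports its surroundings at the moment of imaging. Dividing these fractions gives a brightness advantage of about 1.5 to 1.8 without any targeting.

A particle taken into a lysosome would be almost fully switched on in either tissue, but the supposition that the particles remain interstitial excludes this. During imaging, anaesthesia may depress breathing and acidify normal tissue slightly. A fall of 0.1 pH unit would raise the background's bright fraction to about 50%, trimming the contrast, whereas erasing it would require severe acidosis.

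Conjugation to albumin could also shift the pKa. It would have to rise to around 8 or above to leave the dye nearly fully bright in both tissues, and a shift of a few tenths is more plausible. Subtracting the pre-injection image removes autofluorescence but leaves the pH effect intact.

The IgG group should therefore give a tumour-to-background ratio of roughly 1.5 to 1.8 rather than 1, assuming similar optical sampling at both sites. That contrast would reflect tumour acidity, so any benefit of bevacizumab must be judged against this raised baseline. A pH calibration of the finished particles would refine the estimate, and gadolinium measurement by ICP-MS in excised tumour and background tissue would separate particle amount from dye brightness.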